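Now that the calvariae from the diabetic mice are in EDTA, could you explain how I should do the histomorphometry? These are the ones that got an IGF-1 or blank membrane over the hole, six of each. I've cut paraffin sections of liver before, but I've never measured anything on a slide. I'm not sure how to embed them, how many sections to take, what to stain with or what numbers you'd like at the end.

Cut coronal paraffin sections through the center of each defect and measure new bone area, split by location, as the main result. Finding the center matters, because sections near the edge of a round hole exaggerate bridging.

- Keep them in 10 to 14% EDTA, pH 7.4, changing it every two or three days until the bone bends easily. Allow about two weeks, then wash well.
- Leave the membrane and dura in place, since peeling them can remove new bone. Trim straight across about 1 mm outside the defect, process as usual, and embed with that cut face down so the skullcap stands on edge. Try a spare skull first.
- Cut 5 micron sections onto charged slides, saving ribbons as you approach the center, where the original edges are about one drill diameter apart. Measure three central levels about 100 microns apart, keeping spares at each. Dry overnight at 37°C and bake before staining, because bone lifts more readily than liver.
- Stain one slide per level with H&E and another with Masson's trichrome. Scar collagen also stains blue, so confirm bone by finding osteocytes in lacunae.
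- Photograph the whole defect plus 0.5 mm on each side (more for all samples if new bone extends farther) at 4x or 10x, have someone code the files, and set the scale in Fiji or QuPath. Follow the cement line, where layered old bone meets irregular new bone. Trace new bone separately above the old outer surface, between the cut edges and beneath the old inner (dural) surface, excluding membrane and marrow.

For each section, record defect width, the three areas and their total in square millimeters, and percent bridging, which is the length spanned by bone divided by the original width, times 100. Note inflammation or membrane displacement.

Much of the new bone normally forms on the dural side, so the total could dilute an effect near the membrane. I'd choose outer and edge bone as primary before unblinding, but report dural bone too, since we don't know how far the IGF-1 reaches.

Average the three levels so each mouse gives one value per measure. I'd like dot plots of each area and bridging showing all six mice per group, the difference with its 95% confidence interval and a Welch's t test, and an image from a mouse near each group's median. Bring me your first few tracings so we can agree on the edges.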